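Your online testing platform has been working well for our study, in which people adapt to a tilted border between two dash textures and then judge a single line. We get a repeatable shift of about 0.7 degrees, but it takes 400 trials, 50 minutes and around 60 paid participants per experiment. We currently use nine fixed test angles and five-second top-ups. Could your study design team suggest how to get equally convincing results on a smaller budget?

I'd start with fewer, better-placed trials, since top-ups alone take 33 of your 50 minutes. Aim for about 160 trials in 20 minutes, which would cut payments by roughly 60%.

1. Reanalyze your existing data first. Draw smaller samples of people, using only their first 100, 160 or 200 trials, and see how often you recover the shift. This shows whether trials or participants are the better saving.

2. Replace the nine angles with an adaptive method such as QUEST+, using about 80 trials per adaptor direction and a few easy catch trials. If you prefer fixed angles, keep five around each person's perceived vertical.

3. Compare clockwise and counterclockwise adaptation within participants, in counterbalanced blocks with a break between. The difference is about twice the one-sided shift and cancels individual bias, so you can usually drop baseline blocks.

4. If your line appears on a blank field, try it among dashes like the adaptor's, with no border. A background change between adaptor and test can weaken tilt aftereffects, so matching may enlarge yours. That's uncertain for your textures, so pilot both versions in the same people, and switch only if the shift grows relative to its noise.

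5. Pilot three-second top-ups after 30 to 60 seconds of initial adaptation. Keep five seconds if the effect shrinks much, because losing 20% of it requires about 55% more participants.

6. Preregister a sequential design with corrected thresholds, checking at 20, 40 and 60 people. If individual shifts have a standard deviation of 1 degree, about 24 people give 90% power in a single test.

Keep larger samples for comparisons between conditions, where halving the effect roughly quadruples the number needed.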